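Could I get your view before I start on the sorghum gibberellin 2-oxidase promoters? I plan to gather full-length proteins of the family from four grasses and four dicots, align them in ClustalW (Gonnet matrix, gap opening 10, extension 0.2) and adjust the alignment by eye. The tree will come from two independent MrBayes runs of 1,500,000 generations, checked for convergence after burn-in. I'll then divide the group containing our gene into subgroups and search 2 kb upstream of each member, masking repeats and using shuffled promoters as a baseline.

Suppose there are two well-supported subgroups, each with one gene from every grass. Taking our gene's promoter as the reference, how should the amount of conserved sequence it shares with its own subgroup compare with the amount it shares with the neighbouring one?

Let's follow the promoter itself through its history. If each subgroup holds one gene from every grass, the simplest account is that an ancestral gene duplicated before those grasses separated. Our promoter then shared a single history with its own subgroup until speciation, but had already parted from the neighbouring one. In each generation it collects substitutions, deletions and transposon insertions, while selection preserves the sites needed for its expression. After duplication, the two copies can also lose different sites as they divide their work.

Could we have drawn the groups wrongly because of the tree method? Converged runs don't prove that the model or the hand-adjusted alignment is right. To spoil our comparison, though, the error would have to swap genes between subgroups while still leaving strong support and exactly one gene per grass in each. That is unlikely with full-length proteins at this depth. Different methods are more likely to rearrange deep branches or the order within a subgroup, and neither changes which promoters we compare. Checking the flanking genes for synteny would give us independent confirmation.

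We might also wonder whether the promoter has changed too much to be recognised. Over roughly 50 million years, most unconstrained sequence will have lost useful similarity, and an insertion can push an element beyond our 2 kb window. That could weaken an individual comparison, but it would have to happen repeatedly in our own subgroup to erase the pattern. Masking and shuffling should keep repeats and chance matches from dominating what remains.

So we should expect clearly more conserved sequence within our gene's own subgroup, as short blocks in similar order, often near the transcription start. The neighbouring subgroup should share fewer, shorter blocks, possibly little above the shuffled baseline. We can proceed as planned, comparing both subgroups species by species and leaving out the reference's match to itself.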